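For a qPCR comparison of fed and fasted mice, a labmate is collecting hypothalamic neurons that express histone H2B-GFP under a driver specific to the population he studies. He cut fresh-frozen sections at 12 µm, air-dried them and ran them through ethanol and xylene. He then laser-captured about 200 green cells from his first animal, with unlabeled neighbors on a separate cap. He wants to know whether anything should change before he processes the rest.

He can carry on as he is. The time to worry about this preparation is when the fluorescent protein floats free in the cytoplasm. Such a label is lost within minutes as an unfixed section thaws and dries, apparently escaping through damaged membranes. Someone who had to recognize cells by their dendrites would then need a fluorophore joined directly to a multipass membrane protein, as in eNpHR3.0-YFP. Someone who needed only cell bodies could first test whether soluble tdTomato or EGFP holds up when tissue is embedded fresh and slides remain frozen until a fast dehydration.

His GFP is attached to a histone, which holds it in chromatin even when membranes are broken. A nuclear label reveals nothing about processes, but his driver already identifies the population, so shape plays no part in choosing cells. A new construct or a different drying routine would gain him nothing.

He should finish the cohort with the same protocol, lyse each batch within about an hour, and make the usual checks of reporter enrichment and cell-type markers against the neighbors he collected.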